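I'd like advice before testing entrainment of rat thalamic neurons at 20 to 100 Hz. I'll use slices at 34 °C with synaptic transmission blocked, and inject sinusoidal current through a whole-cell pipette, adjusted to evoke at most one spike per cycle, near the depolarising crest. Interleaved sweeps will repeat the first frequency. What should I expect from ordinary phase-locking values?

Rundown is the obvious worry, but your repeated sweeps will expose it. More interesting is that you average all spike phases together, and an average can bury an effect when its ingredients disagree. In a rubber hand illusion, for instance, pooling a changed ownership rating with an unchanged touch rating can hide the change.

For spikes to cancel, they must occupy opposing parts of the cycle. That often happens in thalamus during cerebellar tACS, where two peaks 180° apart can erase the ordinary score, and locking must also be computed on doubled phases.

Your cells, however, receive one current at one site, with synaptic inputs silenced, and fire only around its crest. There is no opposing cluster. Expect high values, limited by spike timing jitter. Calculate the usual |mean(exp(iθ))| from the spike phases θ at each frequency, and read it directly as the precision of locking.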